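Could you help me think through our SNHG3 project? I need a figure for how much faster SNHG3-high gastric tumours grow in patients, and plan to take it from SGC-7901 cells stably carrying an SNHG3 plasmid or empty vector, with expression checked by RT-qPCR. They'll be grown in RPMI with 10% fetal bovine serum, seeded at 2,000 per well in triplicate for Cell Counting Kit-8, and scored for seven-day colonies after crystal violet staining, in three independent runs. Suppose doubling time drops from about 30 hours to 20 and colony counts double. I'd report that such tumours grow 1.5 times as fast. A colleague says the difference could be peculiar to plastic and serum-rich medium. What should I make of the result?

Your arithmetic holds for the dish, since a fall from 30 to 20 hours is a 1.5-fold rise in growth rate. But suppose the patient figure proved wrong despite good RT-qPCR and three agreeing runs. The likeliest failure would be the step from culture to tumour, which none of your controls tests.

Your colleague's concern is large enough to matter. Your cells have abundant oxygen, nutrients and space, and double in about a day. Gastric tumours typically take roughly months to double, because many cells are not cycling and most new growth is offset by cell loss. Blood supply, stroma and immunity all affect that balance, so faster division could produce almost no change in tumour growth or a much larger one. For 1.5 to carry over, net growth would have to scale identically under very different constraints, which is unlikely. The colony assay shares the same plastic and serum, so it cannot check this. Plasmid expression may also far exceed the levels in SNHG3-high tumours.

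The other problem your controls would miss is cell identity. SGC-7901 is a recognised misidentified line, regarded as a HeLa derivative. Both arms would share that origin and behave perfectly consistently, while probably telling you about cervical cancer cells.

I would report only that SNHG3 overexpression increased growth rate about 1.5-fold and doubled colony formation in SGC-7901 cultures, with the identity problem stated. The effect may be real, but it gives no figure for patients. Have your stock STR-profiled, and repeat overexpression and knockdown in authenticated gastric lines such as AGS or MKN-45. Xenografts would test whether the effect persists in a tumour. The number you want requires SNHG3 measurements in patient tumours paired with serial imaging before treatment. If those are unavailable, Ki-67 and stage-adjusted outcomes can support an association with aggressiveness, though not a growth-rate ratio.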